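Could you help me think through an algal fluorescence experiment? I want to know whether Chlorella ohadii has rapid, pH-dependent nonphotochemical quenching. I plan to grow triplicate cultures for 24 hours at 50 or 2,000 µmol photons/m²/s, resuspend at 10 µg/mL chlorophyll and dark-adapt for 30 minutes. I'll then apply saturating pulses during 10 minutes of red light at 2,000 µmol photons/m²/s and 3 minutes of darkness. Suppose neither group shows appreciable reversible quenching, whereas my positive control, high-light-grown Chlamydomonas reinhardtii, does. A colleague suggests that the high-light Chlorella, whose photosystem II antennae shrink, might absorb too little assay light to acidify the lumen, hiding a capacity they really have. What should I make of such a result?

I would conclude that C. ohadii has little or no rapid, pH-dependent quenching under either growth condition.

For your colleague's explanation to work, the assay light would have to be weak for these cells. Yet 2,000 µmol photons/m²/s is roughly full sunlight, and red light is well absorbed by the chlorophyll that remains in the photosystem cores. Even a halved antenna would collect about as much as a full one at 1,000, ordinarily ample to acidify the lumen. The assay also matches their growth intensity, where useful quenching should engage. Moreover, the low-light cells have larger antennae and still don't quench, while Chlamydomonas confirms that your protocol detects the response.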